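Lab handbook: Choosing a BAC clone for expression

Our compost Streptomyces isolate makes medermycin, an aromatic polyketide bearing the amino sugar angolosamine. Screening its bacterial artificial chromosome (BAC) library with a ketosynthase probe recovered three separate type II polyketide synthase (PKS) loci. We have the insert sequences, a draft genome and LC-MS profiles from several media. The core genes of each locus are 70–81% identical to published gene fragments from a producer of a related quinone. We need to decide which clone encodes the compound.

1. Use core identity and database hits only to shortlist. Core genes mostly reflect ancestry, and reference fragments may be tentatively assigned. The real producer can score lower on every gene and lack a hit to any structural relative.

2. List the enzymes needed for the distinctive decorations. Here, search the whole genome by tblastn with characterized angolosamine pathway proteins. Look for a complete set lying together near a glycosyltransferase, because scattered weak hits often belong to other pathways.

3. Provisionally assign the whole molecule to the locus holding that set and a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), even if it ranks last. This decision matters most. Keeping the top match as the backbone source adds a partner that nothing requires. Propose cooperation only if a function is missing or experiments demand it. If the candidates share the sugar genes, record the origin as unresolved.

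4. Compare transcripts or proteins from all three loci in producing and nonproducing cultures, since the source should track production. For silent loci, overexpress SARP family activators in several media alongside an empty-vector control.

5. Inactivate the ketosynthase or chain length factor of the locus that tracks production. Loss of product, followed by restoration on complementation, shows that it is required.

6. Test sufficiency by expressing the entire cluster in another host, with and without an activator. An unproductive clone may simply be silent, so it does not imply a second locus.

7. Throughout, track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation, since product may accumulate in these forms. Exclude this modification from step 2 because its genes can lie elsewhere.

Support for this approach is narrow and laboratories report mixed results, so check your assignment through steps 5 and 6 before recording it as established.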